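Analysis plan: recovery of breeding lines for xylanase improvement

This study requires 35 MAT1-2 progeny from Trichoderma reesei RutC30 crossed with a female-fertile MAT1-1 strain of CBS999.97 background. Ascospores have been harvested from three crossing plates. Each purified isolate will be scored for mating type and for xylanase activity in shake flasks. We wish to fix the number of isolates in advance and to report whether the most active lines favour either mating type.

An analysis built on equal segregation would collect too few lines and could mistake real MAT1-2 enrichment among active lines for no effect, or even depletion. RutC30 is heavily mutagenized and rearranged, and we expect only about a quarter of viable progeny to be MAT1-2. Because that expectation rests on one parental pair, we will measure the baseline ourselves.

We will pick every germling from each sampled plate and type the first 100 isolates against both fertile testers, before any activity screening, to estimate the fraction p. The sample size will be the smallest n meeting np − 1.645√(np(1−p)) ≥ 34.5, giving about 95% assurance of 35 lines. This is 176 at p = 0.25 and 222 at 0.20. We will use the lower 95% confidence limit of p and divide by the establishment rate to set the number of picks.

We will report the overall fraction with its binomial interval beside the planning value. Enrichment among active lines will be judged against the remaining progeny, never against 50%.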